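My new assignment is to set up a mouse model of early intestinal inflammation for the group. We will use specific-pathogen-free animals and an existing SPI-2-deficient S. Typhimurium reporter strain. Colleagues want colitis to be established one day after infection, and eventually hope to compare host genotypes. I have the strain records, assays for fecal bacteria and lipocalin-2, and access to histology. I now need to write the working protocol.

Bacterial load and inflammation are separate outcomes in these mice. Streptomycin can allow dense colonization by a SPI-2 mutant with hardly any colitis at 24 hours, so I cannot count on functional SPI-1 to deliver what my colleagues need.

My biggest decision is therefore the antibiotic. Ampicillin depletes the microbiota about as much as streptomycin does, but spares different organisms, and day-one lipocalin-2 can be on the order of 100 times greater. The effect depends on the microbiota, although its trigger remains unidentified.

First, I will check the records and plate the strain to establish that it is already ampicillin-resistant. If it is sensitive, this regimen is unsuitable, since leftover drug could hold back the inoculum.

With resistance confirmed and animal approval in place, each mouse will get one oral gavage of 20 mg ampicillin sodium salt dissolved in 50 µL sterile water. After 24 hours, I will collect a baseline pellet and give 5 × 10^7 CFU by mouth. That pellet should contain little or no lipocalin-2.

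A day later, I will look for approximately 10^9 CFU/g feces, lipocalin-2 far above the 200 ng/g threshold, and inflammation in cecal sections. Should I find abundant bacteria in a quiet gut, I will question the pretreatment before proposing any host or bacterial defect.

I will do all this on a small scale first, at our intended endpoint. The evidence comes from a single institution, and our colony may respond differently. The pilot must use the reporter itself, because plasmids can change virulence.

For the genotype work, I will specify littermates and one shared pretreatment, so that colony differences do not look genetic. Older streptomycin results cannot serve as controls.

Finally, I will note the boundaries. Streptomycin may be adequate for wild-type Salmonella at later endpoints, and neither drug should be expected to produce much colitis with a strain lacking both secretion systems.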